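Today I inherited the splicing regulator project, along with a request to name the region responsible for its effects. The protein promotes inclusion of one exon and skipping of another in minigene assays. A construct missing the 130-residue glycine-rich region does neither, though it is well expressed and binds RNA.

I can't name that region yet, because losing 130 residues could cripple an adjacent element without touching RNA binding. I'll walk 20-residue deletions across it and both borders, skipping nothing, and assay RNA-binding fragments that lack it. If only a border deletion fails, and a fragment carrying that border suffices, the activity belongs there. Wherever a short deletion fails, I'll restore the length with scrambled or unrelated residues and rerun both minigenes. Recovery would mean probable spacing for that outcome alone, since inclusion might need only length while skipping needs sequence.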